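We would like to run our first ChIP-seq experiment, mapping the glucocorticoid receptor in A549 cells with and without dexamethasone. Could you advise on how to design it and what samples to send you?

I'd compare 100 nM dexamethasone for one hour with matched vehicle, using three independent cultures per condition. That gives six ChIP libraries, plus at least one input per condition. Take inputs from the same sheared chromatin and sequence them as deeply as the ChIPs, because open sites can yield extra DNA that looks like weak binding in averaged profiles.

1. Grow the cells in medium with charcoal-stripped serum for 48 hours beforehand, because ordinary serum contains glucocorticoids. Allow about 10 million cells per ChIP, plus a spare dish.
2. Fix in 1% formaldehyde for ten minutes at room temperature, then quench with 125 mM glycine for five. Fix directly in the treatment medium to preserve binding.
3. Wash in cold PBS, scrape, pellet and snap freeze.
4. Pilot the ChIP with a GR antibody validated for ChIP-seq, shearing to 200 to 500 bp. Check known sites at FKBP5 and PER1 against a negative region by qPCR. If enrichment is weak, try another antibody or add DSG crosslinking before formaldehyde.
5. Aim for 25 to 30 million read pairs per library, processing both conditions together.

If you want the ChIP done for you, send labelled pellets on dry ice, including spares for the pilot. Otherwise, send ideally 5 to 10 ng of each ChIP DNA, with inputs, fragment traces and qPCR results. Confirm submission amounts before harvesting, and check FKBP5 mRNA induction in a parallel well at four hours to show that the treatment worked.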